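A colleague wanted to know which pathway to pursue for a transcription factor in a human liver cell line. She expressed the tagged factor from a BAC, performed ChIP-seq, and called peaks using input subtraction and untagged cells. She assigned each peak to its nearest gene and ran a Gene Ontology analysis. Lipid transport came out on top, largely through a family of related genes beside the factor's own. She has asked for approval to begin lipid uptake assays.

The genes driving this enrichment sit beside the factor's gene, so they may be on the BAC. Its extra copies can generate peaks across the cloned interval despite both controls, making one gene family look like a regulated pathway.

Before starting assays, she should obtain the clone's boundaries and drop every peak within them. She should derive the motif elsewhere and reinstate only independently supported peaks, such as sharp summits with strong matches that are rare in random local windows. Then she should repeat gene assignment and enrichment. If lipid transport disappears, these data do not justify the assays.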